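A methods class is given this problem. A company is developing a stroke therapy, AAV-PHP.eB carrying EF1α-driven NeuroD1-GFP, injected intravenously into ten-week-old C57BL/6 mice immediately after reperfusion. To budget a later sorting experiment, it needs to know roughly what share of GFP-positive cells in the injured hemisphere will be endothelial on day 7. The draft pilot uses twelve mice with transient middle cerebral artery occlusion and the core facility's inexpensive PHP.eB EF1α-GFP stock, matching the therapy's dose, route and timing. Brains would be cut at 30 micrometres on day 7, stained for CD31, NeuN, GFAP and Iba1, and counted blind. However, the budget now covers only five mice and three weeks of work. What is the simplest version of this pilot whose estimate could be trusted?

What can I cut without changing the answer? I need only the endothelial share of GFP-positive cells, so NeuN, GFAP and Iba1 can go. CD31 and a nuclear stain will do.

Are five mice enough? If the standard deviation between animals were ten percentage points, the 95% interval would be about 2.78 × 10 / √5 ≈ 12 points either way. That serves a rough budget, and a day 7 endpoint fits within three weeks.

Could delivery mislead me? C57BL/6 mice have the LY6A receptor that PHP.eB uses, and dose, route and timing match the therapy, so entry into the injured brain should be comparable.

Does that make the inexpensive stock a fair substitute? Only for entry. I am counting cells that are alive and visibly green after a week, and NeuroD1 is a fate-changing transcription factor that EF1α will express in endothelium too. It could alter survival, proliferation, CD31 expression or reporter output differently among cell types. The larger cassette could also give dimmer GFP. I do not know that these would shift the share, but nothing stated excludes them, and adding GFP-only mice would never reveal the bias.

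Do I need both vectors, then? No, because the sort concerns only the therapy, and splitting five mice would weaken the one estimate required.

I would give all five mice the actual NeuroD1-GFP vector, using the company's supply, and count systematically sampled sections of the injured hemisphere blind on day 7, reporting each animal's fraction and the mean with its interval. My one precaution would be to score nucleated cells in confocal stacks, since green astrocyte endfeet around vessels can pass for endothelium at 30 micrometres. I expect a measurable endothelial share, though I cannot predict its size, and I am fairly confident this version would support a rough budget.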